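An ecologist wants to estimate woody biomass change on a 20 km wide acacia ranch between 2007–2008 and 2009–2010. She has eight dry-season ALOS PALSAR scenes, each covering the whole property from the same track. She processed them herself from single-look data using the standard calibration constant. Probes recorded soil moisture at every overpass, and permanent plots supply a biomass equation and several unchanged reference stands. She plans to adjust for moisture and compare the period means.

Approximate the measurement in decibels as y = w + b × m + a + noise, where w is the woody signal, m is moisture and a is any provider adjustment between paths. In annual mosaics, an unknown a can obscure the moisture relationship, which motivates screening year pairs and downweighting outlying acquisitions.

These scenes were individually calibrated and never mosaicked, so a = 0 and her plan holds. Estimate b from the unchanged stands, then calculate y − b × (m − mean m). Average each period in linear power, convert to biomass, subtract and divide by elapsed years. Check that reference stands remain steady.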